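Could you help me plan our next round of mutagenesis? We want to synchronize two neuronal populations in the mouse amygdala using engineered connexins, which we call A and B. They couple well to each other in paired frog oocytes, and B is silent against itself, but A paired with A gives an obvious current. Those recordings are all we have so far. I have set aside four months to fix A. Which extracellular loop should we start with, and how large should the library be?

Your only evidence against A comes from frog oocytes, and you intend to use it in mice. An engineered connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells or animals. You could spend four months repairing a usable protein, so find out first whether you need a library.

Start with docking. Transfect separate HEK293FT populations with green or far-red fusions and plate them together. Test A with B, each with itself, and each with Cx36 and Cx43, in about six replicates. Cells take up their neighbour's label when they internalize junctions, so use flow cytometry to calculate 100 × dual-labelled cells / transfected cells, with doublets excluded. Expect a few percent for incompatible pairs and roughly ten times that for compatible ones, but judge against your own incompatible controls. Confirm that both proteins reach the membrane before trusting a negative.

Next, do dual patch clamp in cells lacking Cx43 and Cx45, as native coupling could hide a leak. Begin with about ten pairs per condition, hold at −45 mV, and step one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs by rank-sum tests, correcting for multiple comparisons.

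Keep A unchanged if A–B couples, the unwanted pairings stay at background, and the uncertainty rules out leakage that would affect your circuit. Build the library if unwanted coupling persists. That could well happen, since the host discrepancy is known from only one variant and remains unexplained.

Finally, compare physiology and behaviour in A–A, B–B, A–B and untreated mice. Only A–B should have an effect. Indirect readouts can miss weak coupling, which matters for synchrony, so also record from neighbouring neurons expressing A. Bear in mind that docking assays cannot exclude coassembly with native Cx36.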